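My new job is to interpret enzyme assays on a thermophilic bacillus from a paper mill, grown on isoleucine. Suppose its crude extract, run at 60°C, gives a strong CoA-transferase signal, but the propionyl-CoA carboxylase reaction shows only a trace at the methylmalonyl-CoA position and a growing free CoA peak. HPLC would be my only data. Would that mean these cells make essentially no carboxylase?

I couldn't conclude that. The free CoA might come from substrate or product, and my chromatogram wouldn't show the acid left behind. Nor does the transferase vouch for this assay. In hot extracts of the thermophile Desulfurella acetivorans, transferases are directly measurable, yet the carboxylase can give little thioester while still yielding labeled methylmalonate from [¹³C]bicarbonate. Support for that is modest, and it could reflect either product hydrolysis or feeble activity. For my bacillus it is a possibility to test.

I'll omit propionyl-CoA and follow about 0.1 mM added methylmalonyl-CoA at 60°C, with extract and without. Samples quenched cold at 0, 1, 5 and 10 minutes will give me methylmalonyl-CoA, succinyl-CoA and free CoA curves. Identical decay would indicate chemical breakdown, whereas faster decay with extract would send me looking for products.

Conversion mostly to succinyl-CoA or succinate would mean following those instead. An intact spike would turn my attention to activity and sensitivity. For hydrolysis or inadequate sensitivity, GC-MS of labeled methylmalonate is my first thing to try. Meanwhile, I'd record the result as inconclusive.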